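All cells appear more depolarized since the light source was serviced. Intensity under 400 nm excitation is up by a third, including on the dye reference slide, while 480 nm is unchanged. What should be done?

Restore the excitation balance and recalibrate. The reference slide shows that the shift is instrumental: a third more signal at 400 nm lowers the 480/400 ratio by 25%, which your old calibration reads as depolarization.

1. Ask what was changed during the service, and check the 400 nm power setting, attenuators, filters and alignment.

2. After warm-up, reduce the 400 nm output to about 75% of its present level, then adjust until the slide's background-subtracted ratio matches its earlier value. Shortening that exposure by a quarter also works. Compare the center and edges of the field, and take new flat-field images.

3. Check untreated cells and a known voltage, ideally under voltage clamp or otherwise with gramicidin in high potassium for approximately 0 mV. If both match their earlier ratios, the old curve is usable. If not, or if the LED or filter was replaced, record a full calibration, since the spectrum may have changed.

4. Correct data collected since the service by dividing the background-subtracted 400 nm values by the measured slide factor, about 1.33. Keep the originals, and confirm that the corrected controls fall within their usual range.

From now on, log the slide ratio at the start of each session so that you catch any drift before imaging cells.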